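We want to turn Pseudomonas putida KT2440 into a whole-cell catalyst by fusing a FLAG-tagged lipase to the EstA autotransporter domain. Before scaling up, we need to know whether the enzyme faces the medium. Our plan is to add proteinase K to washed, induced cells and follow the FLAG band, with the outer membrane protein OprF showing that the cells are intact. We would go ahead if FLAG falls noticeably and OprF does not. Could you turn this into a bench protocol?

Your protocol needs a soluble periplasmic marker, because a surviving outer membrane protein does not guarantee that the periplasm was protected. In E. coli carrying nanobody-autotransporter fusions, OmpA can remain almost whole while nearly half of the periplasmic chaperone SurA disappears. A fusion can decline by that much too and show no surface staining. Whether P. putida and OprF behave alike is unproven, so use the following as a starting point and let the marker reveal your background.

1. Choose a soluble periplasmic protein that you can detect in P. putida, such as its SurA. Confirm that proteinase K digests it in a lysate, since a resistant marker would tell you nothing.
2. Wash each induced culture gently and divide it into two equal portions.
3. Digest one, starting with 100 µg/ml proteinase K for 30 minutes at 37 °C. Handle the other identically without enzyme.
4. Stop both with PMSF. Blot equal cell amounts for FLAG, OprF and the marker, keeping signals in the linear range.
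5. Divide each digested signal by its mock signal and subtract the result from one. Compare lipase loss with marker loss within each culture. This comparison matters most.
6. Stain unpermeabilized cells with anti-FLAG, using empty-vector cells as the negative control.
7. If much of the marker goes, digest uninduced cells in parallel before holding the fusion responsible. Lower induction or a gentler digest is the first thing to try, although neither is sure to help.

With the marker fully retained, you can read lipase loss as exposure in the ordinary way. If both fall by similar fractions, the digest leaves the location open, however good OprF looks. Scale up when the lipase loses clearly more than the marker and the cells show surface fluorescence.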